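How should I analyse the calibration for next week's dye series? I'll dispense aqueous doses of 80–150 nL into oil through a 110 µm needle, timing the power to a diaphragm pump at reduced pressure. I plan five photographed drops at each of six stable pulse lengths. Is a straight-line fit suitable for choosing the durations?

A gentle drive starting from rest can be troublesome when it barely has time to clear a threshold. On these injectors, that probably explains why reduced pressure becomes erratic below about 50 nL, whereas maximum pressure for 10 ms or less reaches about 25 nL.

Your lowest dose, though, is 80 nL, comfortably above that troublesome region. For larger doses, reduced pressure is the appropriate choice, because timing is more forgiving and volume follows duration more linearly. Keep your pressure and your replicates as planned. Fit volume against pulse length, allowing an intercept, and read the durations for your series from that line.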